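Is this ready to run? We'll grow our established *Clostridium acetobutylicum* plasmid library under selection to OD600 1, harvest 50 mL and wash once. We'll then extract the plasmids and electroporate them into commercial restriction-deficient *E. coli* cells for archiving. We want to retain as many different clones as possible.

A dense harvest followed by a demanding electroporation does sound like a known problem. Older cells may be worse at taking up DNA, and *C. acetobutylicum* recipients can perform much better when taken from a larger culture at OD600 0.2–0.25 and washed twice. Labs differ on this, so check it whenever you next transform that species.

For the problem to arise, however, the harvested cells must be the ones receiving DNA. Yours already carry the library and will be lysed, so their competence is irrelevant. Go ahead with 50 mL at OD600 1 and one wash, then electroporate the purified plasmids as the *E. coli* supplier directs.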